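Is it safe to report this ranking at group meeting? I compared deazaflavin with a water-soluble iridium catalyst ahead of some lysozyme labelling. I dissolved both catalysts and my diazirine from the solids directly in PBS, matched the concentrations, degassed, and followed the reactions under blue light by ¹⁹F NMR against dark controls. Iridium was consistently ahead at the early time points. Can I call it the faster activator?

Most people would simply compare the early conversions, and here that is right. A shared solvent misleads when it is rich in DMSO, usually to accommodate a hydrophobic competitor, because lit deazaflavin oxidises DMSO to dimethyl sulfone and wears out sooner. You made everything directly in PBS, so there is no DMSO to cause that, and you are already in a medium suited to your protein. Report iridium as the faster activator under your conditions, and go on to label lysozyme in aerated buffer as planned.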